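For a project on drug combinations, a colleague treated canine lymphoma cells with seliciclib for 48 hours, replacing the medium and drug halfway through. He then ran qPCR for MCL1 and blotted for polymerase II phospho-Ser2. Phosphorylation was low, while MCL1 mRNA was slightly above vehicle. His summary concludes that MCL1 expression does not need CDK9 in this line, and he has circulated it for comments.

Reading regulation from the endpoint is customary, but it misses any fall that has already reversed. His blot argues against inhibition having faded, which can happen despite redosing. However, MCL1 mRNA can drop and rebound within a day while phospho-Ser2 stays suppressed. He should check this in his line by measuring both at about 3, 24 and 48 hours against time-matched vehicle, taking the direction from the first sample with clearly reduced normalised phospho-Ser2. Until then, he has shown only how the cells respond to two days of treatment.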